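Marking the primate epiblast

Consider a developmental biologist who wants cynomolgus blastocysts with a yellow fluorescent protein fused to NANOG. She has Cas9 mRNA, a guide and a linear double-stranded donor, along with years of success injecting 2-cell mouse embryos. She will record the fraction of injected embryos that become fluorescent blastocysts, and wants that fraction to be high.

Each true positive begins with a cell repairing its break from the donor. The best injection stage for this depends on species. Mice favour two cells, whereas cynomolgus embryos favour the zygote, with two cells far behind and four last, although nearer genome activation. She should therefore inject once two pronuclei are visible. Co-injecting 100 ng/µl CasRx mRNA and three or four POLQ guides, each at 50 ng/µl, helps further by suppressing competing end joining. The ranking is provisional, and she can test it by dividing collections between stages.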